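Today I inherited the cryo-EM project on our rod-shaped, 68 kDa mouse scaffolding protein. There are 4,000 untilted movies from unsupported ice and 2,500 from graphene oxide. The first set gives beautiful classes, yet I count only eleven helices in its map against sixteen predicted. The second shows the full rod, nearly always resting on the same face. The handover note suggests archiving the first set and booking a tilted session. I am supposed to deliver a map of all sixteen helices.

I won't archive anything yet. Eleven helices is what most unsupported particles show, and their strong classes could be masking full rods in the orientations I lack. Those would come without the signal penalty of tilting.

I'll use matching graphene oxide views to learn what the extra end looks like. Then I'll restore the entire unsupported stack, rejects included, take out the big short-rod classes, and rerun 2D classification with more classes until new full-length views stop appearing. Even a tiny class stays if it shows helices and that end. I won't leave this to 3D classification, which may separate the forms less cleanly.

This approach has little track record, so I need my own intact count and orientation plots. If the views complement the supported set, I'll merge, remove duplicates and refine, then check directional resolution and count helices. A fading end means stricter selection.

Too few useful particles would call for more untilted movies in thin ice. No new views would call for a short trial at 30–35°.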